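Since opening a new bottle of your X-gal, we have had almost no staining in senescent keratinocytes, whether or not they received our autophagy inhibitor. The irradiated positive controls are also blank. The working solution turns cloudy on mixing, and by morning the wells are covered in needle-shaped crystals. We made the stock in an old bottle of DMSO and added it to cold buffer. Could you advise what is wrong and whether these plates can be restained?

The X-gal has most likely precipitated, leaving too little in solution to stain. Old DMSO absorbs water, which reduces solubility, and cold buffer makes this worse. Blank positive controls point away from your inhibitor.

Make a fresh 20 mg/mL stock in anhydrous DMF, using glass or polypropylene, or in newly opened DMSO. Warm the staining buffer to 37°C and add the stock with mixing to 1 mg/mL. It should stay clear. Seal the plates against evaporation, which also causes crystals.

If a clear solution still gives no color, check that it is pH 6.0 and that your incubator has no CO2 supply, then limit fixation to about five minutes. To test the bottle itself, stain spare fixed cells at pH 4.0, where even nonsenescent cells should turn blue. If they stay blank, send us the lot number and compare with another lot.

Restaining is worth trying if the wells stayed wet, although enzyme activity declines after fixation. Wash several times with warm PBS, using a brief rinse in 50% DMSO only for stubborn crystals, as solvent may reduce activity further. Try one irradiated well overnight, keeping the rest in PBS at 4°C. If it turns blue, restain the others, but use freshly fixed cells for any numbers you plan to report.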